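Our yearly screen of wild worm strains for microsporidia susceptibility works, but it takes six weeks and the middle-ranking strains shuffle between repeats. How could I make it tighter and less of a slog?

I would switch to one early, quantitative readout in multiwell plates and report susceptibility classes instead of ranks. The middle strains probably differ by less than your assay noise, so some shuffling will survive any protocol.

First, plot your old repeats against each other. Whole runs shifting suggests dose or batch effects, scatter between replicates suggests handling or scoring, and consistent strains with overlapping intervals are simply tied.

Assuming Nematocida in C. elegans, I would make these changes in order:

- Use one counted spore batch, stored in single-use aliquots at -80°C. Pilot four or five doses and choose one infecting about half the worms of a middling strain, where differences show best.
- Standardise the worms. Grow them for three generations without starvation or infection, since parental history affects susceptibility, then bleach and use equal numbers of L1s on one food batch.
- Fix everything at one time point. About 48 hours at 25°C is a reasonable start, shortened if infection saturates. Fixed samples can wait, so scoring no longer dictates your schedule.
- Automate the scoring. Stain by rRNA FISH, image 50 to 100 worms per well, and measure the infected fraction of body area in Fiji or CellProfiler.
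- Replicate across days. Three independent infections tell you more than extra wells on one day. Randomise positions, include the same susceptible, intermediate and resistant references on every plate, and fit run as a random effect.

The biggest saving is to stop retesting everything. Screen new strains plus about ten old ones in duplicate, then give full replication only to extremes and borderline cases that matter. Run the old and new assays together on those ten once, because early load and later fitness can rank strains differently.

If imaging is the bottleneck, parasite qPCR normalised to a host gene is faster, though it loses variation between worms. If you really need the middle resolved, test just those strains at three doses.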